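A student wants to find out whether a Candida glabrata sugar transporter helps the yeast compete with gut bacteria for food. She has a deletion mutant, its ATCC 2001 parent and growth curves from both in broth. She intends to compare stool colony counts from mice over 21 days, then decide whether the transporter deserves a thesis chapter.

**1. What must she establish before comparing the strains?**

She needs to know whether the parent persists in her own mice on plain water. Antibiotics would raise counts, but even one drug disturbs the competitors she cares about and could conceal a defect. Untreated mice can carry about 10³ CFU/g in the cecum for three weeks, although support for this comes from a single facility. In other hands, the yeast can vanish within 2–6 days of a similar dose, or mostly by day 14 after a twentyfold lower one. Nobody knows why, so she needs a wild-type pilot.

**2. How should she run it?**

She should spread acclimated, eight-week-old female C57BL/6J mice over several filter-top cages, with standard chow and plain water from arrival and no antibiotics or immunosuppression. Each receives 10⁸ cells by gavage on day 0, while separately housed controls receive buffered saline. She collects individual stools on days 1, 3, 7, 10, 14, 17 and 21, and ceca on day 21. Samples are weighed, homogenized and spread on chromogenic Candida agar, including undiluted material.

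CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample).

With 50 mg in 1 mL and 0.1 mL plated, the one-colony limit is 200 CFU/g. Successful carriage may yield just five colonies, so less buffer or extra plates will help.

**3. Which outcome lets her proceed?**

Most mice should plateau and remain positive on day 21, with negative controls. Early counts may be passing inoculum, and demanding 10⁵ CFU/g would reject a working model. She can then compare strains by both fraction positive and log CFU/g, because a defect may appear as clearance. If the pilot fails, she checks inoculum viability and her detection limit, recognizing that the loss may be real. Ampicillin at 1 mg/mL in drinking water is a fallback for true clearance or a need for high burdens, but her conclusions would then concern an altered microbiota.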